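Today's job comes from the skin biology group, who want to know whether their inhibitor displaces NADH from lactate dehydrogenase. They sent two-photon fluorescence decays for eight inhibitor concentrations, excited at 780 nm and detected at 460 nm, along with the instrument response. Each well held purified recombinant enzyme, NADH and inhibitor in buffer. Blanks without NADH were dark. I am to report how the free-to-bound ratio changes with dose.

In keratinocytes, I would distrust 780 nm, because keratin's 1.5 ns fluorescence becomes prominent there and masquerades as bound NADH. These wells hold only purified components, with no keratin, so the ordinary reading stands and nothing needs remeasuring.

I'll fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with their instrument response, and assign the short lifetime to free NADH and the long one to the enzyme complex. Then I'll plot a₁/a₂ against concentration. A ratio that rises with dose would support displacement.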